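A few days in a refrigerator can erase most of the original, prefusion shape of the F protein on respiratory syncytial virus. It refolds by itself, while an antibody indifferent to shape keeps binding. What I take from this reading is that leaving a preparation alone in the cold does not ensure that it stays the same.

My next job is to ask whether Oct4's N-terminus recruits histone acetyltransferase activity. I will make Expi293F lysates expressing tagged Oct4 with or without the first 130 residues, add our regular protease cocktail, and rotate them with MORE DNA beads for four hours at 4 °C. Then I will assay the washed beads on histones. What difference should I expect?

I too have a long hold before the readout, during which an unstable component can decline unseen. My truncated bait could be the counterpart of prefusion F. Fewer surviving baits would carry less enzyme, so I might see low activity even if the N-terminus contributes nothing. The match is only partial, since F rearranges unaided, whereas my concern is digestion, which an inhibitor could stop.

This truncation can be preferentially degraded during cold binding, probably by proteasomes that our cocktail largely misses. The evidence is modest, but MG-132 protects it. I will supplement every lysate and binding buffer with 20 µg/mL, freshly added, and keep the cocktail. I will check bait survival in whole reactions before and after binding, and compare activities only at similar bait recovery.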